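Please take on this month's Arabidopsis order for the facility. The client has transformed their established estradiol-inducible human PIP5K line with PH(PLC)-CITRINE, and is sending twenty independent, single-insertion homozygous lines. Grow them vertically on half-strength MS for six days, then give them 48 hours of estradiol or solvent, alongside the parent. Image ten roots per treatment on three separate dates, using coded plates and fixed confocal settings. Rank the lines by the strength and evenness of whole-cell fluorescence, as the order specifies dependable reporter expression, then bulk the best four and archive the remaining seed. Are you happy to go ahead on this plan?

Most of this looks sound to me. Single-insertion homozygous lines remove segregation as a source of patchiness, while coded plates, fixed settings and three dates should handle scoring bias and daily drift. PH(PLC)-CITRINE is a lipid sensor, so it is worth asking whether this job relies on its sensing or only on its presence. The order settles that, because it specifies dependable expression and the score is whole-cell fluorescence. A root with a bright cytosol and a root with bright cell outlines can both score well. I do not have to predict where the protein goes after estradiol, or infer anything about PI(4,5)P2 from its position.

Nor am I being asked to pick the best kinase line, since the client established that parent before adding the reporter. The new variable is the reporter insertion, and thirty roots per treatment for each line should give a reasonable view of its strength and consistency.

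Yes, I am happy to proceed. I will grow, treat and image the lines as described, bulk the top four and archive the remaining seed. The client will receive the scores for both treatments, labelled as measures of expression so that nobody reads them as lipid levels.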